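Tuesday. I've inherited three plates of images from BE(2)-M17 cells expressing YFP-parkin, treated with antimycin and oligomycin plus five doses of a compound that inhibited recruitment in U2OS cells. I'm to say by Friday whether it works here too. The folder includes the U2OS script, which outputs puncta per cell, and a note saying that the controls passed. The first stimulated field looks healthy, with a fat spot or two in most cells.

A quick rerun could have me calling an active compound inactive. Those spots could fade and shrink considerably without disappearing, and passing controls only tells me that the script distinguishes off from on.

I'll go through more control fields and check that big spots survive the size filter. If one or two is typical, I'll fix two main endpoints before touching the doses. One is summed punctum area per cell. The other is mean punctum YFP over mean YFP in the same cell's leftover cytoplasm. Spotless cells get zero area and no ratio, so I need their percentage as well.

I'll show these alongside counts for each plate and dose, including unstimulated wells. If both fall while counts stay flat, that supports reduced recruitment at this time point, provided cell numbers and mitochondrial clustering look comparable. Telling a delay from a lasting reduction will need a time course.

There isn't enough evidence to assume these endpoints always win. I'll ask for wells with weaker depolarization and see whether they land between the controls.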